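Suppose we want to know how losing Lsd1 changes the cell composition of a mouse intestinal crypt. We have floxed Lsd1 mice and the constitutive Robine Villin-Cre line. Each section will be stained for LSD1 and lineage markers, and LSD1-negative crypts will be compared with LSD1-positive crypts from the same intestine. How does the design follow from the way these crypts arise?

Crypts where Cre deletes Lsd1 lose the protein, while those that escape keep it. Body weight reflects both populations together, and such mice can look healthy although complete deletion impairs growth. Whole-animal questions therefore call for stain-verified complete deletion and, since labs' results differ, a side-by-side driver check. Here, however, each observation is one crypt of known status. Within each mouse, the difference is the mean for negative crypts minus the mean for positive crypts. Complete deletion would remove that second term. The undeleted patches supply the comparison, so use the Robine line as planned.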